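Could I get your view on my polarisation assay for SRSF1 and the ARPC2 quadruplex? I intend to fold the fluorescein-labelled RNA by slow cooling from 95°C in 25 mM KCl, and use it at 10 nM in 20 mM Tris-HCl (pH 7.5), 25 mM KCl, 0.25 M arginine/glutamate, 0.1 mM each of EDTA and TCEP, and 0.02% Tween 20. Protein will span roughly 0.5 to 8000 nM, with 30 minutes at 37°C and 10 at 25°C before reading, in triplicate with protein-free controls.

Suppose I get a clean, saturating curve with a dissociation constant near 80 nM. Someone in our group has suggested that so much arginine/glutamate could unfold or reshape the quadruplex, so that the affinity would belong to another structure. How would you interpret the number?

A quarter molar does sound like a lot, so I'd start with what it would have to do to change the structure. It would need either to displace potassium from the central channel or to stabilise unfolded RNA enough to outweigh the stacked G-quartets. Arginine's guanidinium group is too large to substitute for potassium in the channel, and glutamate is a poor potassium binder, so your 25 mM remains available. Arginine can interact with phosphates and exposed bases, but at this concentration it is a mild additive, nothing like several molar urea or guanidinium chloride.

Then there's the RNA itself. You're folding it in potassium and keeping the potassium constant in the assay. RNA quadruplexes of this kind usually melt well above 37°C under those conditions, and they strongly favour the parallel fold, so a modest change in stability should leave the starting population much the same. I don't see a likely route to another structure.

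The additive is there to keep SRSF1 soluble, and like any charged buffer component it can affect binding strength, so you'd quote the buffer with the value as usual. The titration is well placed too, since 10 nM probe is comfortably below 80 nM and the top concentration is a hundred times that constant.

I'd take the number at face value: SRSF1 binds the ARPC2 quadruplex RNA with a dissociation constant of about 80 nM in this buffer at 25°C.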